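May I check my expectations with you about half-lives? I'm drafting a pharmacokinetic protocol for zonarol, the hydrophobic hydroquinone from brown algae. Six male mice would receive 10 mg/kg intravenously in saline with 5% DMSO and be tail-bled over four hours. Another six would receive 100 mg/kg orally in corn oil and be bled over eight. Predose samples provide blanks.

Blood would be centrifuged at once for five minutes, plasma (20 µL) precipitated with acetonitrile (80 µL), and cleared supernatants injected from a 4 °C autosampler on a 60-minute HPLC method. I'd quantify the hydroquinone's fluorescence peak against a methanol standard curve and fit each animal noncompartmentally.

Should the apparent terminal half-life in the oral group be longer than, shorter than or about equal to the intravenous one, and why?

A noncompartmental half-life comes from the final slope of log concentration against time, and that slope reflects the slowest process governing the plasma level. After an intravenous dose, only distribution and elimination are involved. After an oral dose, the compound also has to get in, and if absorption is slower than elimination, the tail reports absorption instead. This is flip-flop kinetics.

Zonarol is hydrophobic, and you're giving a large dose in corn oil. Oil slows gastric emptying, and the compound must move into bile micelles as the fat is digested, so it could keep entering the blood for hours. The tenfold higher dose and longer sampling window lean the same way, since they could saturate clearance or expose a slow phase that the four-hour intravenous series misses.

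Since it's a hydroquinone, I do wonder about oxidation before measurement. But losing the same fraction from each promptly processed sample lowers the curve without changing its slope. To alter a half-life, the loss must vary along the series. The autosampler queue could do that, as the full set will take days, but one mouse's samples run together span only about six to eight hours, cold and largely free of protein. Even supposing a 20% loss per day, that is roughly 7% across a profile in which concentrations probably fall severalfold. Both groups get the same handling too, so I wouldn't expect it to change the comparison.

I'd therefore expect the apparent terminal half-life to be longer in the oral group, most likely because absorption from the oil is prolonged, though I can't predict by how much. Fit at least three points clearly past the peak, call the oral value an apparent half-life, and use the intravenous one to describe elimination.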